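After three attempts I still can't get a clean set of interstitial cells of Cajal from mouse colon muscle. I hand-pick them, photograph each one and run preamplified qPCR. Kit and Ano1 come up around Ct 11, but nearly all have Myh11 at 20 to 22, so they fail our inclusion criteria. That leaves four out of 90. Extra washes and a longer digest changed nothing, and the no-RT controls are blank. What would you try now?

I'd revisit the Myh11 criterion, because these may well be good ICC. Myh11 is 9 to 11 cycles behind Kit and Ano1, roughly a thousandfold lower at similar efficiencies. An attached muscle cell should give far more. ICC share a developmental origin with smooth muscle and can express its genes at low levels, so that is my best bet.

The next possibility is small muscle fragments stuck to the cells. Free RNA from the digest is less likely, since washing changed nothing.

To separate these, run about ten picked smooth muscle cells and several cell-free samples of the final wash alongside your ICC, adding Cnn1 and Actg2. If muscle cells give Myh11 around Ct 10 to 12, your signal is about a thousandth of a cell's worth. Wash samples near 20 to 22 would indicate free RNA, which you can treat as background. If they are blank, check your photographs for attached material. Muscle markers appearing in the same proportions as in muscle favour fragments, while a different pattern favours real expression.

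Then agree on a relative cutoff, such as strong Kit and Ano1 with Myh11 at least six or seven cycles later than the muscle median. Document the change and rescore all 90, since you may already have your set. If it matters whether ICC themselves express Myh11, use RNAscope with Kit staining in intact tissue.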